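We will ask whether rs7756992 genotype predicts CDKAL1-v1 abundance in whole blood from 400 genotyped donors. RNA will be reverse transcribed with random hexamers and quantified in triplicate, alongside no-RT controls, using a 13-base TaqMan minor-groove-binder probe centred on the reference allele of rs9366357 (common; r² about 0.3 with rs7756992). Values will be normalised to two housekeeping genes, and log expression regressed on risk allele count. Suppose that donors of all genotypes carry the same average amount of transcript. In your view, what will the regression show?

Let's start with what makes the light. We get fluorescence when the probe binds its target and is cleaved, so we are measuring transcripts that the probe can bind. Ours is only 13 bases long, has a minor groove binder and is centred on a common SNP. That is how we would design a genotyping probe, because one central mismatch largely abolishes binding at the reaction temperature.

Now let's give everyone the same amount of transcript. Reference homozygotes at rs9366357 give full signal. Heterozygotes give about half, appearing roughly one cycle late. Alternative homozygotes give a much later signal or none. Our housekeeping genes are unaffected, so normalisation preserves the error, and the no-RT controls stay clean.

Is the linkage strong enough to carry this over to rs7756992? An r² of 0.3 means a correlation of about 0.55. If probe genotype dominates the measured variation, risk allele count could explain up to roughly 30 percent of it, whereas with 400 donors about 1 percent reaches nominal significance. Even discarding undetected samples leaves the twofold heterozygote difference.

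So we should expect a strong, probably highly significant, spurious association. Expression will appear to fall with risk allele count if that allele travels with the mismatched allele, and to rise if it travels with the reference allele, which r² alone cannot tell us. We should move the probe and primers onto variant-free sequence specific to CDKAL1-v1. We can also genotype rs9366357 and check that the slope disappears among its reference homozygotes.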